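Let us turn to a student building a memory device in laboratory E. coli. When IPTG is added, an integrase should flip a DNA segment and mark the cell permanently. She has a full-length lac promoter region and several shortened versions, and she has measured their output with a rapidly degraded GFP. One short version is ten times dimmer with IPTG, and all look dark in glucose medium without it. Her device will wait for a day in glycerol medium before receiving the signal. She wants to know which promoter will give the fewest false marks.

Her measurements cannot tell her yet. She needs to know how much each promoter expresses while waiting in glycerol, and the dimmest one may well express the most. Removing DNA can remove the means of repression. In the lac region, for example, auxiliary operators help the repressor hold on.

Budding yeast offers the classic warning. The shortened GALL promoter is some fifty times weaker than GAL1 when induced, yet it leaks more in raffinose, probably because it breaks up a pair of Gal4 sites required for full Gal80 repression. Glucose conceals the difference. That ranking tells us nothing about her bacterial variants, so she must measure them herself.

First, she places each candidate at the same chromosomal site, verifies a single copy, and has it drive a stable fluorescent protein. Her rapidly degraded GFP erases the very trickle she is looking for.

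Second, she grows the strains to steady state in every medium used before the signal, especially glycerol. Glucose lowers lac expression by additional routes and flatters the candidates. From each reading she subtracts that of reporter-free cells in the same medium.

Third, she divides each corrected uninduced reading by one common reference, the corrected signal of the fully induced, full-length promoter. Dividing each by its own maximum would give a fold range, whereas the integrase responds to the absolute amount made.

Fourth, she brings back the unstable GFP to watch individual cells turn on and off, and selects the tightest promoter with adequate speed, strength and uniformity. Excess output can be handled with a shorter pulse or a less stable integrase.

Finally, she tests the actual device, because a few unseen molecules can flip DNA forever. She maintains it on glucose, then counts marked cells after the glycerol day and in an uninduced culture at the experiment's end. If too many have flipped, she shortens the wait or adds a second control over integrase activity.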